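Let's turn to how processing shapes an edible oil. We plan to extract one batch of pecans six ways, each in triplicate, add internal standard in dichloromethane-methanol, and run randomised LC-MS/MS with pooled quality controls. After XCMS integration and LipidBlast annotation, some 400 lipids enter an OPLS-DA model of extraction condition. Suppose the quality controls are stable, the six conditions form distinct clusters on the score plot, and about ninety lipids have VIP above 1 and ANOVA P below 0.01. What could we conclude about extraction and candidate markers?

The first thing we notice is the shape of the data: about 400 variables and only 18 extracts. OPLS-DA is given the group labels and searches for directions that separate them, and with so many variables it can draw tidy clusters even from noise. VIP above 1 offers little reassurance, because the squared scores average 1 by construction, so some lipids will always pass. Could our markers simply be products of overfitting?

We can judge that from the ANOVA, which tests each lipid without using the fitted model. If extraction had no effect, we would expect about 400 × 0.01, or four, lipids to reach P below 0.01. We have about ninety, more than twenty times as many, which implies a false discovery rate of roughly 4 to 5%. Related lipids move together, so these are not ninety independent findings and the chance count could stray above four, but noise is a very poor explanation for an excess this large. Randomised injection and stable quality controls make instrument drift an unlikely source, and all the extracts share the same starting pecans. We would report cross-validated Q² and a label permutation test as usual for the model, but the evidence for differences does not rest on its score plot.

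We can therefore conclude that extraction condition changes the lipid profile of the oil from this batch, and that the ninety or so lipids are reasonable candidate markers, of which a handful may be chance inclusions. Their names are putative, as library annotations are. Our next step is to rank them by fold change, use pairwise comparisons to see which extraction conditions enrich or deplete each, and confirm the most useful against authentic standards.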